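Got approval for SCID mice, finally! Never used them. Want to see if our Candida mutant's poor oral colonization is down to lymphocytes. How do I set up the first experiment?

Compare parent and mutant in both SCIDs and matched immunocompetent mice (C.B-17 for C.B-17 SCIDs). Pilot both strains in SCIDs at your usual dose and tenfold lower, since a permissive host may let a poor colonizer catch up. Choose a dose where the parent colonizes both hosts reliably, ideally one separating the strains. Then use six to eight per group per harvest, adding a complemented strain if available.

- Keep SCIDs in sterile caging, handle them first, and use them at six to ten weeks, as leakiness increases with age.
- Under ketamine/xylazine, on a heat pad, place a swab soaked in yeast (usually 10^7/ml) under the tongue for 75 minutes. Skip cortisone, which would confound the comparison.
- Weigh daily, and plate tongue homogenates on days one and three, adding day seven if your parent persists.

If the mutant's deficit shrinks in SCIDs even at low doses (test the strain-by-host interaction at each), lymphocytes probably contribute. If it remains, suspect adhesion, growth or innate defences, since SCIDs retain neutrophils, NK cells and innate lymphoid cells.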